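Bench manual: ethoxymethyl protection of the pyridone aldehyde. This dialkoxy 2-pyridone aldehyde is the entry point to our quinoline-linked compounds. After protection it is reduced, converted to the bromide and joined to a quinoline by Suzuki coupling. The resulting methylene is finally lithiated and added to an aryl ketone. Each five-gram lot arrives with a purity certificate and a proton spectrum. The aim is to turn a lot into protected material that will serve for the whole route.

The route needs the group on oxygen, and the choice of base and solvent largely decides that. Avoid the customary silver carbonate in a non-polar solvent. Although useful with ordinary alkyl halides, it can give nothing but N-alkylation with chloromethyl ethyl ether. The reagent's oxocarbenium character may be responsible, but this is unproven.

1. Take a test portion and make it about 0.3 M in dry DMF. The polar solvent favours oxygen, while benzene and dichloromethane tend to favour nitrogen. Start small because support for this trend is limited and substrates differ.
2. Add diisopropylethylamine (2 equivalents), followed by chloromethyl ethyl ether (3 equivalents). Follow carcinogen procedures in a fume hood, as the ether is volatile.
3. Allow about 3 hours of stirring at room temperature. Add water to consume leftover reagent, then extract with ethyl acetate.
4. Integrate the crude NMR spectrum before purification distorts the ratio. Hope for roughly four parts O-ether to one part N-isomer. If you get much less, change solvent polarity before anything else.
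5. Separate on silica, starting from 9:1 hexanes/ethyl acetate. Budget for losing about a third of the material over this protection.
6. Assign each product by carbon NMR, since the isomers share a mass and can both show a singlet near 5.7 ppm. The acetal methylene resonates around 91 ppm on oxygen and is expected at 71–78 ppm on nitrogen. HMBC correlations from its protons to both carbons adjoining nitrogen establish the N-isomer.
7. Advance only the O-ether, which tolerates the reduction, bromide formation and coupling. Both isomers would deprotect to the same pyridone, but the N-isomer can fail completely in the addition.
8. Test the coupled product with LDA (1.2 equivalents) in THF at −78 °C for 90 minutes, then with ketone for 5 hours. Judge by adduct formation, because either isomer can turn wine-purple.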